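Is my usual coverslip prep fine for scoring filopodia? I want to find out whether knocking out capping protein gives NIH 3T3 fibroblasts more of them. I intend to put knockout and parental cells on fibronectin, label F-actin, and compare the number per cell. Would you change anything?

Yes, add bare glass or poly-L-lysine. Fibronectin masks this phenotype: the knockouts load up on stress fibers and focal adhesions there, although they produce plenty of filopodia on those less adhesive surfaces. Your current design would give you a misleading negative.

Run both lines on fibronectin and on the extra surface, with identical serum and time after seeding. Go easy during rinsing and fixation, because the knockouts will be loosely attached. Stain with phalloidin, compare the genotypes within each surface, and say which surface your conclusion comes from.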